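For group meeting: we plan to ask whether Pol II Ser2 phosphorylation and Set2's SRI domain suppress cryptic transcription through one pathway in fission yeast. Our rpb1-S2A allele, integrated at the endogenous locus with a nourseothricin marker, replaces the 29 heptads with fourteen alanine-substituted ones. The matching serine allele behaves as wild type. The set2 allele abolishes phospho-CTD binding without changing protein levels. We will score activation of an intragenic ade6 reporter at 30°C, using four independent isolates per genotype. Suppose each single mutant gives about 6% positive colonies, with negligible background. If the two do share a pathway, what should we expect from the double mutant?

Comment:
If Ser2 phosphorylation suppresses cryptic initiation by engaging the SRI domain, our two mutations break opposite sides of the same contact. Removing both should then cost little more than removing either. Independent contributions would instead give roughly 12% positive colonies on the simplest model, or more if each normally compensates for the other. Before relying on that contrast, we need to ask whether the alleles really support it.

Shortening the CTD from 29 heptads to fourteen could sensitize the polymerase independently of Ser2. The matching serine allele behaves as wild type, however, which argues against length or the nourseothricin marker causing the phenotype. Yet would that control reveal a length effect that appears only when both sides of the contact are mutated? It would not, so the epistasis prediction ignores a third mutation in our strain. The size of such an effect is known only from trying it. In the little work others have done, a shortened repeat array can look wild type and still turn epistasis into strong synergy, for reasons that remain unclear.

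Our double could therefore greatly exceed 6% even if the pathway is shared, and that would not establish separate pathways. We will synthesize a 29-repeat S2A allele and test every combination of length, Ser2 and set2 genotype. Only at native length should we expect the double to match the stronger single, so our conclusion will rest there.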